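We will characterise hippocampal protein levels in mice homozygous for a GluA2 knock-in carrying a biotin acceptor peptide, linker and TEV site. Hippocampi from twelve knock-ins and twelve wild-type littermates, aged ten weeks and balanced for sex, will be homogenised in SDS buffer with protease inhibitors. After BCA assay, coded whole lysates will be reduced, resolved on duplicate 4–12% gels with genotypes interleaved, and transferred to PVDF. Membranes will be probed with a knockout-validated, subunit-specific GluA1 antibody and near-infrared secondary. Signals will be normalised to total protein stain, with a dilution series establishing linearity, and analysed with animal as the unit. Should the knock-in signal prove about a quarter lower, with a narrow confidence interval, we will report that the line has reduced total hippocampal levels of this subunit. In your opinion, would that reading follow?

The first thing I notice is that the modification is on GluA2, whereas the antibody detects GluA1. If you were probing the tagged protein, I would worry that the insertion had disrupted an epitope, making weaker binding look like lower abundance. Here, however, GluA1 has the same sequence in both genotypes, and denaturation separates it from its tagged partner. Cross-reaction with GluA2 could bring that problem back, but a knockout-validated, subunit-specific antibody makes this unlikely.

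Next I consider whether GluA1 could merely have moved. Altering GluA2 might change receptor assembly or trafficking, which would mislead you in a synaptosomal preparation or a mild detergent extract. Whole hippocampal lysate in SDS should recover surface, intracellular and postsynaptic receptors together, so redistribution is a poor explanation for losing a quarter of the signal. The TEV site does not trouble me either, since no TEV protease is involved and GluA1 does not carry the site. Likewise, biotin cannot contribute appreciable signal without streptavidin-based detection.

I then ask whether the blot can resolve a difference of this size. The dilution series addresses saturation, interleaving guards against uneven transfer tracking genotype, and total protein staining avoids relying on a housekeeping protein that might itself change. Littermates matched for age and balanced for sex remove the obvious biological confounders. A fall in GluA1 is also plausible, because the two subunits assemble together and altered GluA2 could affect its partner's stability. The experiment would not establish that mechanism, or show fewer synaptic receptors, but your statement claims neither.

I am fairly confident that the reading would follow, taking “this subunit” to mean GluA1, the protein you measured. The risk that the tag or extraction creates a false reduction appears low. I would go ahead as planned and, if the result is as described, report that the GluA2 knock-in line has roughly a quarter less total hippocampal GluA1, relative to total protein, than its wild-type littermates at ten weeks.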